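On plates containing 1.2 M salt, yeast with certain seemingly ruinous mutations in PMR1 outgrows its ancestor. Delete the gene outright, and the yeast does worse than the ancestor. The mutants possibly make a protein that retains some activity or behaves in a new way.

Biochemists meet a related surprise when they add catalytically dead polymerase to replication complexes to displace working human polymerase delta. Synthesis runs get no shorter and may grow longer, possibly because the dead enzyme supports the DNA-unwinding helicase. Neither mechanism is settled, but both cases suggest that losing a known function needn't make a protein inert.

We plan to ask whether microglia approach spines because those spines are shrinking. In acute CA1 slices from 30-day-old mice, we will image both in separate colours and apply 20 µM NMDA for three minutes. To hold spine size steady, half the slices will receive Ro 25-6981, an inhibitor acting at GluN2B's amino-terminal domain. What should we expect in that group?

This design relies on a protein falling silent while it remains in the cell, where the interactions left untouched can still have effects.

| Component | Seems to have lost | Still has |
|---|---|---|
| Mutant Pmr1 | Normal function | Possibly residual or altered activity |
| Dead polymerase | Catalysis | Possibly a grip on the helicase |
| Inhibited GluN2B receptor | Much of its ion flow | Agonist binding and tail signalling |

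Expect the treated spines to shrink as much as controls. If microglia approach equally in both groups, you might decide that shrinkage is irrelevant to them without ever having varied it.

In these slices, shrinkage is known to require agonist binding to GluN2B, and halving the current with Ro 25-6981 leaves it intact. Occupy the glutamate site with the competitive antagonist conantokin-G, using 2 µM for 40 minutes before recording and throughout imaging. Before interpreting microglial behaviour, confirm that volume loss at 50–60 minutes has dropped from roughly 15% to a few percent.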